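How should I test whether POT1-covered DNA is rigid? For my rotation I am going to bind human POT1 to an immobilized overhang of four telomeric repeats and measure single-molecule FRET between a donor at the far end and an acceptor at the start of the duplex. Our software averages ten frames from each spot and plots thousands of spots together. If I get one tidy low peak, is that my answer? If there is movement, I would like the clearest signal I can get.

Open the individual time traces before you average anything. POT1 on four repeats gives a tidy low peak even though more than half the molecules fluctuate, so that plot cannot establish rigidity.

Flush out unbound protein, film at 100 ms and go through a few hundred molecules. You want subsecond events in which the donor drops while the acceptor climbs.

Next, make sure the protein isn't just coming and going. Compare with naked DNA, vary free POT1 from 1 to 50 nM, and add ten-fold excess competitor DNA for half an hour. A lasting bound signal with fluctuations that don't depend on concentration means a mobile complex.

For a clearer signal, leave the donor alone and shift the acceptor 4.5 base pairs into the duplex. Remeasure the bound baseline, which changes with the label site.

The poster replies, "Oligos are expensive. Can I count on that helping?"

Yes. With your protein, overhang length and donor position, it roughly doubles the largest upward swings. The best site is less clear for longer tails or other proteins, but yours is the established case, so order the strand.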